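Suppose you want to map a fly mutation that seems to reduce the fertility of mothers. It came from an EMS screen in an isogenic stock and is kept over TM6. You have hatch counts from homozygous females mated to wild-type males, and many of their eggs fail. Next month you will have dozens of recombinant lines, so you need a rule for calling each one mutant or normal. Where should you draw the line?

Most people would take the unmutagenized parent as normal. But an inbred parent can lose half its eggs, so your map could track background defects. Balancer sisters mask those defects and, used alone, can exaggerate the phenotype. Run both. If they disagree, DAPI-stain timed embryos, find where the parent's embryos stall, and compare mitotic cycles with and without that stage, removing it from every genotype. If the controls now agree and the mutant trails both, map that delay. If mutant and parent fail at the same stage, outcross before mapping.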